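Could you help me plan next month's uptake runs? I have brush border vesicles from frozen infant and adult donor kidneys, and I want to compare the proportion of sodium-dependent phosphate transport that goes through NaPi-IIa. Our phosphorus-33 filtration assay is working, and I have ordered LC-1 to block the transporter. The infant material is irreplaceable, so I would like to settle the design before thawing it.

Order BAY-767 before you thaw anything. Despite its published description, LC-1 inhibits the whole SLC34 family. In human vesicles, it would credit NaPi-IIa with some 20–40 percentage points belonging to NaPi-IIb/c, and it could conceal an age-related shift between them. BAY-767 provides the selective block you need.

Use adult material to titrate both compounds from 1 nM to 100 µM. Look for plateaus, since solubility may run out before inhibition is complete.

Next, give each donor parallel vehicle, BAY-767 and LC-1 tubes, in triplicate in both NaCl and KCl. Hold DMSO at 1% and allow ten seconds at 25°C and pH 7.4. Subtract the matching KCl values to get V, S and P, in that order.

Your age comparison should use 100 × (V − S)/V, with the sexes kept separate. Also report 100 × (S − P)/V for NaPi-IIb/c together and 100 × P/V for non-SLC34 transport.

Confirm that V ≥ S ≥ P and that both drugs spare leucine transport and the KCl background. Existing human estimates rest on few kidneys, so let your own donors establish the age pattern.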